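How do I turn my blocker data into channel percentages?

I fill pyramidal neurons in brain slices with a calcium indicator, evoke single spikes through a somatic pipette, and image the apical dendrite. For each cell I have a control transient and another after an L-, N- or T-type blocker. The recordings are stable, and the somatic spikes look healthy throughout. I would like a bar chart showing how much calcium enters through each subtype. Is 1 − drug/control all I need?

First measure the spike at your imaging site, before and after each blocker. Your formula assumes that this spike stays unchanged, which a somatic recording cannot guarantee.

In proximal apical dendrites of mouse layer-5 pyramidal neurons, the T-type blockers ML218 plus NNC 55-0396 shrink the spike, possibly off-target. That should recruit fewer channels of other types, so losing about a third of the calcium does not establish substantial T-type influx. N-type block there actually raises calcium, because BK potassium channels lose their activation and the spike widens.

1. Load a voltage dye such as JPW1114 for 30 minutes, then repatch without dye. Record at 20 kHz, correct bleaching, and average about four trials. Separate cells will do if location and drug delivery match. You need no millivolt calibration.

2. Compare spike heights in around 8–10 cells. Align the peaks, subtract control from drug, and compare differences at 0–0.5, 0.5–1 and 1–2.5 ms after the peak with prestimulus noise.

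3. Record calcium at about 20 kHz with a fast, low-affinity indicator, such as 2 mM Cal-520FF. Fit ΔF/F with a product of sigmoids and differentiate to estimate the current's timing. Widening in the first window, before the current peaks, suggests tight BK coupling.

4. If calcium rises or the spike widens early, block BK with 1 μM iberiotoxin, then add the calcium blocker. Calculate 1 − (signal with both)/(signal with iberiotoxin). A sign reversal relative to the blocker alone supports coupling, while similar reductions suggest little BK distortion. This estimate describes the broadened spike.

5. If the spike shrinks, report both reductions, leave the share unresolved, and try a chemically unrelated blocker.

Plot approximate shares only for selective blockers that leave the local spike unchanged. Without voltage data, report unranked drug-sensitive fractions and say that spike changes may contribute. Findings are mixed between labs, so check the size and direction of these effects in your own preparation.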